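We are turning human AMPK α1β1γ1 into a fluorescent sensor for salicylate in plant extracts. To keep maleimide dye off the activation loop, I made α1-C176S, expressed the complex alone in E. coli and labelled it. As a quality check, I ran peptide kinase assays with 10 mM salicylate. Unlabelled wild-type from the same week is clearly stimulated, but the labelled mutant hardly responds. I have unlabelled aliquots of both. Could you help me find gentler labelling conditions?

Test the unlabelled mutant first, because it will probably respond just as poorly. Wild-type AMPK phosphorylates itself on β1-Ser108 in E. coli, reaching roughly 60% occupancy, whereas C176S emerges with none detectable. That phosphate stabilises the pocket where salicylate binds. Your quality check therefore changes both dye and phosphorylation, and gentler labelling cannot supply a missing phosphate.

1. Confirm that the replaced cysteine lies two residues after the threonine conventionally called Thr172.
2. Blot equal amounts of untreated, unlabelled wild-type and mutant for total α1, total β1, pThr172 and pSer108. Include CaMKK2-treated wild-type as a positive control. In the untreated pair, expect matching subunits, no pThr172, and pSer108 only in wild-type.
3. Assay the mutant with A-769662 and AMP, separately and together. Synergistic activation shows that it is functional without phosphorylation.
4. Match the preparations, which is the step that matters most. Treat both with CaMKK2 and MgATP to phosphorylate Thr172 and allow Ser108 autophosphorylation. Follow both sites to a plateau. The mutant should now respond to AMP and A-769662 individually. Dephosphorylating both would also match them, but would weaken the salicylate response you need.
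5. Confirm occupancy by mass spectrometry if possible, since the substitution could alter pThr172 antibody binding.
6. Split the phosphorylated mutant into labelled and mock-labelled portions, and repeat the salicylate assay. Change the labelling conditions only if this comparison shows a loss.

If your sensor needs Thr172 unphosphorylated, treat C176S with ULK1 and MgATP instead, trying 30 minutes first. Verify pSer108 without pThr172, then look for a better salicylate response than in a portion without ULK1. Include an S108A control, because ULK1 also modifies other sites.

Evidence for this mutant's behaviour is limited to bacterially expressed α1β1γ1. Measure your own wild-type occupancy, and check afresh if you replace other cysteines or change isoforms.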